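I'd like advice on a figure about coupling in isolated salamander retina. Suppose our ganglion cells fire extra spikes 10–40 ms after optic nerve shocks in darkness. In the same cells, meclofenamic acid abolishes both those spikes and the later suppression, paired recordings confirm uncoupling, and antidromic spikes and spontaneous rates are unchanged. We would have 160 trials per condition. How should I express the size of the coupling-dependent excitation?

The usual approach is to count spikes above baseline and credit them to coupling, which can overstate its role when excitation survives a gap-junction blocker. In the cells you describe, however, the excitation vanishes with verified uncoupling. Their unchanged antidromic spikes show that the shock still activates the nerve, and their unchanged spontaneous rates show that they can still fire. The usual reading is appropriate, so go ahead with the recordings as they are.

For each cell, average the number of spikes between 10 and 40 ms across the 160 control trials. Calculate its baseline rate from the 320 ms preceding the shocks, multiply that rate by 0.030 seconds, and subtract the product from the average count. This gives extra spikes per shock. Repeat the calculation for the drug trials, and resample trials to obtain a confidence interval for the difference.

Plot the two values for each cell joined by a line, with the antidromic responses and spontaneous rates alongside. Report the difference as coupling-dependent excitation evoked by nerve stimulation in your preparation.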